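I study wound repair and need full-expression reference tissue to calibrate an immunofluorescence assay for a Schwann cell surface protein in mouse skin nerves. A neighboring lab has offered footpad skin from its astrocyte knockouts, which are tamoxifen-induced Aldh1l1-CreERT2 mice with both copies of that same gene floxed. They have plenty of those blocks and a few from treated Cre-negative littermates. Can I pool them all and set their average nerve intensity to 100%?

Aldh1l1 expression extends to Schwann cells, at least in tumor-bearing tongue, and this driver can lower a floxed protein in tongue nerves. Equal activity in skin has not been established, but you cannot assume those nerves are intact. Pooling could depress your reference and inflate every wound measurement expressed against it.

Set 100% using only the Cre-negative blocks, and evaluate the others separately:

1. Look for Aldh1l1 in S100-positive dermal nerve cells. Ask whether the donors also have induced reporter skin, in which you could score recombination among SOX10-positive cells inside nerves.
2. Locate bundles with a neuronal marker so that faint ones are included.
3. Record target intensity over their glial area, subtract background, and compare genotypes with each animal contributing a single mean.
4. Treat even a modest deficit as possible deletion, since unrecombined cells and slowly degraded protein leave signal behind.
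5. If intensities agree, obtain confirmation of induction in brain and test skin nerves for recombination before accepting the Cre-positive blocks as normal.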